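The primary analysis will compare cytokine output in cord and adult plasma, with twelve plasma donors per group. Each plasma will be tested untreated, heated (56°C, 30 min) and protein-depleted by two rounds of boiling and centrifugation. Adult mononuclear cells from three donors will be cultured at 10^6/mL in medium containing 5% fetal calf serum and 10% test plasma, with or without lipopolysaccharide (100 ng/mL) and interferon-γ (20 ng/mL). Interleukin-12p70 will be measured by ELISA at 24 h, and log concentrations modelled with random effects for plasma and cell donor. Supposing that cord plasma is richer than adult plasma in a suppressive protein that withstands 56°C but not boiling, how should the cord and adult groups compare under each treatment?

One ingredient worth a second look is the fetal calf serum, since it could contain a bovine counterpart of your suppressor. It is present equally in every well, so it cannot create a cord versus adult difference, but it could shrink one. To erase it, the serum would have to push suppression close to its ceiling. That is unlikely, because mononuclear cells routinely make IL-12p70 in response to lipopolysaccharide and interferon-γ in 10% calf serum, and you have half that amount alongside twice as much human plasma as serum.

The treatments also do more than their labels suggest. Heating to 56°C inactivates complement and precipitates some fibrinogen, while boiling removes most proteins, including the lipopolysaccharide-binding protein and soluble CD14 that assist stimulation. If boiled plasma left the cells unable to respond, the groups would converge for a trivial reason. Here the calf serum helps, because it continues to supply those cofactors and general support, and 100 ng/mL lipopolysaccharide is a generous dose. Absolute output may move between treatments, but both groups undergo the same changes, and a large age-specific effect beyond the protein you have posited is unlikely.

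In stimulated cultures, then, untreated cord plasma should give less IL-12p70 than untreated adult plasma, and a similar gap should remain after heating to 56°C. After boiling and centrifugation, the gap should largely or wholly close, with cord values rising relative to adult values. Adult values may rise too, since adult plasma contains some of the suppressor, so the boiled groups need not match the untreated adult level. Unstimulated wells should be near or below detection throughout. In your model, this will appear as a group-by-treatment interaction, with the cord-to-adult ratio below one for untreated and heated plasma and close to one for boiled plasma.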